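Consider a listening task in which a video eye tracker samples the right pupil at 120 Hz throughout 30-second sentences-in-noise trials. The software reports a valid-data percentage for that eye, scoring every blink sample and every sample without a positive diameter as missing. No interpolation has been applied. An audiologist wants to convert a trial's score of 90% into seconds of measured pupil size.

The usual conversion multiplies the percentage by trial duration, and it fails whenever the percentage gives credit for samples that contain no pupil measurement. To see when that happens, follow the samples.

A trial lasting T seconds at sampling rate f produces N = fT samples. Of these, V have a positive diameter and no blink label, B are labeled as blinks, and the rest are otherwise lost. Measured time is V/f.

A ratio that forgives blinks is R = (V + B)/N. Hence RT = V/f + B/f, which is too large by the entire time labeled as blinking. SMI's tracking ratio forgives blinks in this way, and its blink labels apparently have no length limit, so B can absorb long dropouts. Over a third of an eye's data can then be absent at R = 0.98, making direct checks of that eye's coverage and blink durations necessary.

Here, the software scores blinks as missing and reports on the eye of interest. Therefore R = V/N, and RT = V/f exactly. The ordinary conversion holds, giving 0.90 × 30 = 27 measured seconds before cleaning.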